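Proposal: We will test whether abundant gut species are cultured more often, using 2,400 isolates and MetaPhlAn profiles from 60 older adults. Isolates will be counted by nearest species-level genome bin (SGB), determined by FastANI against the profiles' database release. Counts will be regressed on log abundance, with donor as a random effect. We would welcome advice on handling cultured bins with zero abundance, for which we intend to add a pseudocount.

Review: Before choosing a pseudocount, consider that each data point pairs the outputs of two different classifiers. Where they name an organism differently, the pairing itself manufactures zeros, and no statistical treatment puts the values back together.

FastANI's genome-wide match and MetaPhlAn's marker-based call can differ across a complete bin, even on one release. A single species would then enter your regression twice, once as readily cultured but absent, and once as abundant but never cultured. That would tend to weaken the relationship you are testing.

I suggest sorting out the zeros first. Sample a few genomes from every bin, along with all those failing the identity cutoff. Generate tenfold simulated reads for each and run your unchanged profiling pipeline. Reassign bins that uniformly receive another label, test every member of inconsistent bins, and bring in the failures under their profiler labels. Treat abundance as missing for isolates that MetaPhlAn cannot detect from their own reads. Apply the pseudocount only after rebuilding the table this way.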